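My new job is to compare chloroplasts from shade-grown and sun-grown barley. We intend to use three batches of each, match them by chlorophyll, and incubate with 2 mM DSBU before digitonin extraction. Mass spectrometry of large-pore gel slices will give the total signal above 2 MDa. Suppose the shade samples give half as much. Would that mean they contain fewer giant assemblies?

That reading assumes equal recovery from two materials that have both been chemically set before extraction. Setting can trap the contents of a structure, and how much it traps may depend on the structure's packing. Identical handling doesn't guarantee identical losses.

I know that DSBU leaves Arabidopsis chloroplasts mostly resistant to digitonin, probably by locking neighbouring thylakoid proteins together. Barley may share the problem, and shade chloroplasts generally have more stacked membrane. I can't be sure that makes them harder to extract, but if it does, I'd be calling a difference in solubility a difference in abundance. Repeating with dodecyl maltoside wouldn't reassure me, given how little it retrieves above 2 MDa in cross-linked Arabidopsis.

Before interpreting anything, I want both types extracted with SDS, leaving the cross-links to preserve the associations. I'll lower DSBU to 1 mM, bring the samples to 1% SDS for 20 minutes at room temperature, and spin at 20,000 × g for two minutes. I'll drop Coomassie entirely and use 0.1% SDS cathode buffer, with unlinked controls on the same large-pore gel. Then I'll compare high-mass intensity and cross-link counts against digitonin. If unequal extraction is responsible, SDS should raise recovery and narrow the gap.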